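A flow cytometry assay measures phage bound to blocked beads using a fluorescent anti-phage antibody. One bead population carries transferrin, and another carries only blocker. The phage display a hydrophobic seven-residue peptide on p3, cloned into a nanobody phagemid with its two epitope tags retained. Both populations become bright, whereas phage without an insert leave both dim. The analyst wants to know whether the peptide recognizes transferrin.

Write blank-bead signal schematically as B = V + P + J, for vector, peptide and joint peptide-linker contributions. Insert-free phage measure only V. Subtraction therefore leaves P + J, which cannot establish that the peptide itself is sticky.

To probe J, hold the peptide constant and replace the long tagged linker, including any amber codon, with three alanines. Titrate both constructs and their insert-free controls on both populations at equal virion concentrations. If B drops while transferrin binding persists, keep the short construct. Otherwise, selectivity remains unproven. Support comes from limited plate evidence, so this comparison is your check on beads.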